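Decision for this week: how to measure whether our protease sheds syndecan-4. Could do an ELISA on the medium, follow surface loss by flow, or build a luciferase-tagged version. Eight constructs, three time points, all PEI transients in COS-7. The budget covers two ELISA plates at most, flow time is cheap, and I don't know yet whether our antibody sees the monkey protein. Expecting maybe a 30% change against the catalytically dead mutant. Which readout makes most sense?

I'd build the luciferase version. Eight constructs at three time points in triplicate make 72 samples, so two ELISA plates won't cover three independent runs, and a 30% change is hard to see by flow against ongoing resynthesis. A reporter also avoids the antibody question and reads only transfected cells.

Put NanoLuc just after the syndecan-4 signal peptide, well away from the juxtamembrane cleavage region. Start with one part reporter to ten parts protease plasmid, keeping total DNA and PEI constant. PEI complexes bind and internalise syndecans, so change the medium after four to six hours and wait about 48 hours, comparing with 72 in the pilot. Then wash, add fresh medium and sample the same wells at perhaps 1, 4 and 8 hours.

Spin the samples, lyse the cells at the end and report the fraction of total signal released, relative to the dead mutant. Include reporter with empty vector for baseline shedding and 100 nM PMA as a positive control. Pilot wild type against the dead mutant before running all eight.

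Order the construct this week. If cloning stalls, use flow with a GFP gate, provided the antibody stains EDTA-lifted COS-7. Save the ELISA plates for confirming endogenous shedding with your best constructs, after testing one strip on medium from PMA-treated cells.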